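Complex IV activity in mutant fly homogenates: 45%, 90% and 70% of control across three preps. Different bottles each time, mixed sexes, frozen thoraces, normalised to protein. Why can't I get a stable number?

My best bet is that your three preps contain biologically different flies, with assay noise on top. In order of likelihood, I'd consider these causes.

1. Age, sex and culture conditions vary. Mitochondrial defects often worsen with age, and sex and crowding affect thorax composition. Use one sex, aged to within two days, from density-matched bottles, with controls reared alongside.

2. The mutant load varies, if the line is heteroplasmic. Bottles can drift apart, and activity falls steeply above a threshold. Save some of each homogenate to measure heteroplasmy. If the mutation is temperature sensitive, check incubator conditions too.

3. Extraction varies. Total protein in thorax is a poor measure of mitochondrial recovery, so also normalise to citrate synthase from the same tube. Homogenise about ten thoraces in 200 µl of cold buffer with a fixed number of strokes, and keep any clearing spin gentle, around 600 g. Match storage time at minus 80°C and thaw only once.

4. The reaction isn't linear. Use about 50 µM cytochrome c, at least 95% reduced, with excess reductant removed and a consistent dodecyl maltoside concentration. Measure the initial rate at 550 nm at a fixed temperature, confirm that halving the sample halves the rate, and subtract the cyanide-insensitive background.

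To tell these apart quickly, first look at your raw rates, since a wandering control will move the percentage just as much as the mutant. Then split one batch of thoraces per genotype into three preps and assay each in triplicate on one day. Disagreement between wells implicates the assay, and disagreement between preps implicates extraction. If both agree within about 10 to 15%, look to the bottles or day-to-day reagent changes.

For the real comparison, use five or six independent bottles per genotype and include a frozen aliquot of pooled control in every run. If it still scatters, try complex IV respirometry on fresh permeabilised thoraces with ascorbate and TMPD, correcting for autoxidation.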